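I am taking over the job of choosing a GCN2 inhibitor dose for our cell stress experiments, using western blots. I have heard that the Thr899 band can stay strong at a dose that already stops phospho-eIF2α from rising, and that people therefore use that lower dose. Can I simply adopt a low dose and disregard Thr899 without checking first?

No, I need my own titration. A-92 does block the phospho-eIF2α rise while largely sparing Thr899 in UVC-treated U2OS cells, but the outcome isn't uniform across labs. I'll blot both sites and their totals over a dose series, with and without our stress, using GCN2-deficient cells to define the GCN2-dependent response. Should the signals fall in step, either will do. Should Thr899 outlast that response, I'll first try the least drug that eliminates the response without raising phospho-eIF2α in resting cells.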